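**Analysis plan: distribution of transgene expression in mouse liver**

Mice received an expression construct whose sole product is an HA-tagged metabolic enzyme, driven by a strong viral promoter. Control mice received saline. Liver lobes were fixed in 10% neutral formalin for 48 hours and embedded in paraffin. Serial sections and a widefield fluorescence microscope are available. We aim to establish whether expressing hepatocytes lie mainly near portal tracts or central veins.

**Choice of detection.** We will proceed directly to anti-HA immunofluorescence. An initial look without antibodies would be worthwhile for abundant mScarlet or TagGFP2, which can remain fluorescent in paraffin sections. Such survival is inconsistent across labs and must be confirmed locally by staining an adjacent section of positive tissue. Our only label is HA, a short epitope that does not fluoresce, so retrieval has no reporter fluorescence to destroy.

**Staining.** Sections will be dewaxed, rehydrated, heat-retrieved and blocked. They will receive anti-HA overnight, followed by washes, a far-red secondary antibody and DAPI mountant. Each batch will include saline liver, a known HA-positive specimen and a slide with the primary omitted.

**Scoring.** All images will share one exposure, set below saturation. A hepatocyte will count as positive when staining conforms to the cell and clearly exceeds that in the same zone of saline liver. We will divide positive hepatocytes by total hepatocytes in each zone and compare the periportal and pericentral fractions within each animal.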